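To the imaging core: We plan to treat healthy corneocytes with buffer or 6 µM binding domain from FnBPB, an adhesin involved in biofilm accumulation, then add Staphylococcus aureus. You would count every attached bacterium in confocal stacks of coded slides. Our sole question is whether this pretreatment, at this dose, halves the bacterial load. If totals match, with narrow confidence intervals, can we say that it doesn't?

Reply: Observer bias would be the standard concern, but coding the slides deals with that.

I did pause over your using part of an aggregation-promoting protein as a blocker. Such fragments may conceal host sites while offering bacteria a new grip, which is possibly why this domain can give clumps and undiminished counts. That misleads anyone who reads the total as a measure of how much the host ligands matter.

You, however, are asking about the load itself. A bacterium held by the coating adds to it just as one held by skin does, so bridging could explain a failure but couldn't turn it into a success. Yes, matching totals would show that this pretreatment misses your target. Send the two sets as planned.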